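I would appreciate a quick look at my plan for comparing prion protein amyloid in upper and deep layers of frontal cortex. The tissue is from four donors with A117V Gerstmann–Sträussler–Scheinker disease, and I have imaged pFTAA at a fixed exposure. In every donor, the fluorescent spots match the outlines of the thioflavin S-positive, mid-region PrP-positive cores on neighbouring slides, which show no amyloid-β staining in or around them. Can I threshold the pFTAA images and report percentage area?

Yes, go ahead. Thresholding pFTAA misleads when the dye skips the PrP cores and labels something around them. That can happen in F198S cerebellum, where thioflavin-positive cores stay dark inside fluorescent rims that are probably amyloid-β. In your sections, the signal already coincides with independently identified cores in every donor, with no amyloid-β rim. This also fits the dye's known labelling of A117V neocortical plaques.

Draw the upper and deep layer boundaries from a counterstain, and sample fields systematically from a random start. Exclude folds, tears and lipofuscin. Set one threshold rule against background, check its outlines on a few images, and apply it throughout. For each compartment, calculate 100 × pFTAA-positive core area / sampled tissue area.

Compare the layers within each donor and show all four pairs, since the donor is your independent unit. If you also measure total PrP immunostaining, list it separately because it includes diffuse deposits. Mention the agreement between stains in your methods. You do not need another dye for this comparison.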